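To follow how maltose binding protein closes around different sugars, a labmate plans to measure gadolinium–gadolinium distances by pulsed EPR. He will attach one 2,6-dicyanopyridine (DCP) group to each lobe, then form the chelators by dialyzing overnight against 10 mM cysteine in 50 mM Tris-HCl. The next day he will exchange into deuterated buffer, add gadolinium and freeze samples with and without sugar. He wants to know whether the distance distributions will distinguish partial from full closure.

Most people would begin by modeling the open and closed distances to see whether they are resolvable. That calculation assumes two finished chelators on each protein, which this dialysis cannot be trusted to supply. On GB1, overnight exposure to 10 mM cysteine leaves both DCP nitriles unreacted without salt, and one unreacted even with 300 mM NaCl. His sites will not necessarily show the same salt response, but any molecule with an unfinished tag lacks the pair of metal sites he is modeling.

A recipe that gives nearly complete conversion on maltose binding protein is 0.5 M cysteine with 300 mM NaCl for 30 minutes. After removing excess DCP reagent, he should run this at 25 °C with 50 µM protein, 50 mM Tris-HCl and 10 mM TCEP, adjusted to pH 7.5.

Intact mass comes next. Each completed tag gains 208 Da, so his doubly labeled protein must gain 416 Da. For this construct, +208 or +312 Da means nitriles remain.

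He should replace the dialysis with the concentrated reaction and commit deuterated buffer and gadolinium only to a batch showing +416 Da.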